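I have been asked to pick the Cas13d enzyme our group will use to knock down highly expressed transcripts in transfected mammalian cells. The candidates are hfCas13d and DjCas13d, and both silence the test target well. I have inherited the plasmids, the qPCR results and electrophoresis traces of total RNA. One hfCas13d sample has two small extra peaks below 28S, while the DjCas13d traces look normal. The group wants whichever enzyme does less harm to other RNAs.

These are different orthologs, and that changes what the traces can tell me. hfCas13d derives from CasRx, and those two peaks may reflect that family's preference for cutting 28S rRNA. DjCas13d can leave rRNA intact while dysregulating hundreds of genes. The traces could therefore point me backwards, so I won't even use them to exclude a candidate. Integrity numbers can miss the fragments altogether, and loss of the Cas13 protein itself tracks the damage poorly.

What I need is a bystander message whose loss I can measure. I'll put both enzymes in one backbone with untargeted mCherry. Each gets a non-targeting guide and a guide against our most abundant target, with matching spacers and its own direct repeat. I'll transfect four replicates, then image at fixed exposure and measure knockdown at 48 hours.

For each enzyme, retention is background-subtracted mCherry with the targeting guide divided by background-subtracted mCherry with its own non-targeting guide. At comparable knockdown, I'll take the enzyme nearest one, using the enzyme-by-guide interaction in a two-way ANOVA to judge whether the gap exceeds noise.

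Could the loser simply be overexpressed? I'll blot a shared tag in the non-targeting wells. If the dirtier enzyme is scarcer, excess protein isn't the explanation. Otherwise, I'll reduce its plasmid, make up the mass with filler DNA and repeat.

If they tie, or much depends on the choice, I'll run triplicate RNA-seq against each enzyme's own control. I'll count genes moving at least 1.4-fold either way at adjusted p below 0.1, remembering that some are downstream responses.

I expect hfCas13d to win, perhaps with some reporter loss. The evidence is narrow, though, and agreement with RNA-seq is established only for overexpressed targets. A weak target might not separate the enzymes, and viral delivery would need its own test.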